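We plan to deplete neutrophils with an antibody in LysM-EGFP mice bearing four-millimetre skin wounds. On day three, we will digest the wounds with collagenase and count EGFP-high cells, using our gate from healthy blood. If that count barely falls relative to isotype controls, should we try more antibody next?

Your measure of success borrows a marker from another tissue and state, and under new conditions other cells can acquire it. Rat fat cells undergoing reprogramming, for instance, can display O4, a marker of myelin-forming cells, without becoming them.

Here, recruited monocytes might fill the bright gate and make a good depletion look poor. Neutrophils and monocytes reach similar EGFP levels in Listeria-infected spleen, although wounds need their own test.

Brightness means "neutrophil" only where separately verified, so check before raising the dose. In undepleted day-three wounds, compare EGFP between Ly6G-positive neutrophils and Ly6G-negative, Ly6C-high monocytes within the CD11b-positive gate, running healthy blood at identical settings. If the wound populations overlap, judge depletion with surface markers that your depleting antibody does not mask.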